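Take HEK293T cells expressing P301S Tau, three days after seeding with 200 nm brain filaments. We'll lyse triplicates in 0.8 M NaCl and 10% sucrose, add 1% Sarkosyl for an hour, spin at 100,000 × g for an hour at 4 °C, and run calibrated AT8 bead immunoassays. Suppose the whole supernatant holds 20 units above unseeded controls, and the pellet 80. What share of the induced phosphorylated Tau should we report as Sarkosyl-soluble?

The calculation depends on whether the spin separates the fractions properly, so I would first consider filaments left in the supernatant. Cold 10% sucrose with high salt is denser and more viscous than water, slowing sedimentation by roughly two- to threefold. Even so, a filament a couple of hundred nanometres long weighs many megadaltons and should travel on the rough order of a centimetre or two in an hour at 100,000 × g. That is adequate for ordinary small-volume tubes, and the longer filaments and clumps formed in cells will pellet faster.

To halve your soluble share, about one ninth of the truly insoluble signal would have to escape pelleting, which seems unlikely under these conditions. Small oligomers and very short fragments may stay up, but they belong in the Sarkosyl-soluble fraction, which is defined by the extraction and spin.

The brain seeds could also contribute AT8 signal that the unseeded controls would not subtract. However, after three days of templated growth in cells expressing P301S Tau, the retained inoculum should be small beside the newly aggregated material. It would need to supply a quarter of the pellet signal just to move the result to 25%.

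With both calibrated values representing whole fractions above their unseeded controls, the share is 20/(20 + 80). Report about 20% of the induced AT8-reactive Tau as Sarkosyl-soluble and 80% as insoluble. State the buffer and spin conditions alongside it, and avoid equating soluble with monomeric.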